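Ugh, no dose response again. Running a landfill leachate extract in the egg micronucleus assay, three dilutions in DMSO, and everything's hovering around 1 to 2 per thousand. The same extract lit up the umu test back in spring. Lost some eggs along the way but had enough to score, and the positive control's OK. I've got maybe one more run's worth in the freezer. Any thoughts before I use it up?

Rerun the umu on a small aliquot before committing the rest. Your counts look like background, and with a working positive control I'd suspect, in order:

1. Too little reached the blood. Three dilutions can miss a narrow window, and DMSO extracts can precipitate on the membrane. If losses were scattered, go higher. If they clustered at the top dose, space doses closely just below it.
2. The extract has faded since spring. A weaker umu response at the same dilutions, with and without S9, means you need fresh extract.
3. It really is negative in eggs. The umu detects bacterial DNA damage responses, which needn't translate into micronuclei.

Check vehicle losses too, since DMSO itself kills embryos. About 100 µL of 10% DMSO is usual, or 50 µL of isopropyl myristate for an oily extract.

If the umu holds up, range-find with two or three eggs per dose. If less than 1 mg of extract per egg kills most embryos on day 8, range-find again and dose on day 9, when they may tolerate more, still sampling on day 11. Then run twofold steps down from the highest dose leaving at least 40% alive. Dose enough to score six per group, and include an extraction blank. Meanwhile, score another 1,000 cells per egg on your top-dose and vehicle slides, which costs no extract.

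If it's still flat at toxic doses, report it as negative and try an in vitro micronucleus test on any leftovers.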